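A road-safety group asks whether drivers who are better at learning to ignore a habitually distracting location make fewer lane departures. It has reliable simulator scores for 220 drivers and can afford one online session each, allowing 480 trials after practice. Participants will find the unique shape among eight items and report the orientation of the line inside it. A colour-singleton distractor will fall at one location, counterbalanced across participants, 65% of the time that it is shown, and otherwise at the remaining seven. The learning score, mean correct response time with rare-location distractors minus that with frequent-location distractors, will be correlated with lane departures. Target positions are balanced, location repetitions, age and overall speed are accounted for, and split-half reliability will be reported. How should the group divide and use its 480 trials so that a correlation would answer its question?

The learning score is the time a distractor costs at rare locations minus the time it costs at the frequent one. Imagine two drivers who both learn to halve that cost. One initially loses 160 milliseconds and scores 80, while the other loses 40 and scores 20. The more distractible driver appears to be the better learner. If distractible people also leave their lane more often, this could hide or even reverse a real benefit of learning.

Would the existing adjustments help? They deal with general slowness, age and the brief advantage of a repeated location, while counterbalancing deals with favoured screen positions. However, equally fast people can differ greatly in how much a colour captures their attention. Measuring that requires trials without a distractor.

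It is tempting to scatter such trials through the session and subtract their mean from the rare-location mean. But that mean also enters the learning score, so the two measures would share noise. Averaging over all distractor locations has another drawback, because learning itself reduces that average. A cleaner baseline comes from separate trials run before any location becomes frequent.

Those trials cost precision. Suppose response times vary within a person with a standard deviation of 200 milliseconds. Spending all 480 trials on learning gives 312 frequent and 168 rare trials, and a standard error near 19 milliseconds. Spending 320 raises it to about 23, before errors are excluded. That is a modest price, although either figure may rival the true differences between people. Good split-half reliability would not settle the matter, since stable distractibility can also make the score reliable.

The group should therefore open with 160 trials, half without a distractor and half with one spread evenly over the locations. The remaining 320 should all contain a distractor, 208 at the frequent location and 16 at each of the others. It should then relate lane departures to learning while adjusting for baseline distraction, using the split halves to model measurement error in both, because a noisy baseline removes only part of the confound. I am confident that the baseline is needed, but less sure of the exact split. If reliability proves low, a weak correlation will leave the question open.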